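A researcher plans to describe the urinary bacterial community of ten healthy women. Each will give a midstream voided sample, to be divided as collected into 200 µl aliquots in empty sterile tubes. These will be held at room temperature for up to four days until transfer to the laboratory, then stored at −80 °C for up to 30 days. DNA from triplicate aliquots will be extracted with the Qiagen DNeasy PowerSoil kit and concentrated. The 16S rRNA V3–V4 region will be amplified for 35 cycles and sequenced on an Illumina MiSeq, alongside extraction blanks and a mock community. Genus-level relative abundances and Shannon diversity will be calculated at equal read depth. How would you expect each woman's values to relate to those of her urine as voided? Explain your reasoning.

Sequencing describes the DNA present at extraction, so the values will match the voided urine only if the community stays unchanged until then. Storage at −80 °C for a month should preserve it well. The concern is the preceding wait of up to four days at room temperature, with no preservative in the tubes.

Urine supports bacterial growth, and a voided sample carries organisms from the urethra, vagina and skin. Some, such as Escherichia and Enterococcus, can double in roughly one to a few hours at room temperature. Even ten doublings give a thousandfold increase, enough to turn a trace member into the dominant genus. Fastidious organisms and anaerobes will grow little or die. Their DNA may persist, but their share of the reads will fall as others multiply.

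The controls cannot correct this. Blanks reveal contamination, the mock community reveals processing bias, and triplicates may agree closely because they underwent the same overgrowth. Equal read depth only standardises sampling effort.

Some samples, particularly those transferred quickly or lacking fast growers, may change little, but these could not be identified confidently afterwards. The aliquots should be frozen promptly, refrigerated for a short delay, or collected into a nucleic acid preservative.

As planned, each woman's values cannot be assumed to represent her fresh urine. Expect shifts of varying size towards genera that grow well in the tube, usually with lower Shannon diversity where one takes over.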